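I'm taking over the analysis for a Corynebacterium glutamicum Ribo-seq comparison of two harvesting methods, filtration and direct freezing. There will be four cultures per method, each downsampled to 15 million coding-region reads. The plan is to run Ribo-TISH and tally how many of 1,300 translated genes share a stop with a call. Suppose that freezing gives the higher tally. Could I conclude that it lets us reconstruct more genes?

Anyone would first ask whether the winner was simply sequenced more deeply, and downsampling answers that. What bothers me is the distance between "reconstruct", which is about extent, and a tally that looks at a single position. A count like that rises whenever more bits and pieces turn up, even if the number of complete objects stays put. I can't assume that the excess cancels between groups, either, since the treatment might change how many pieces appear.

The pieces in my case would be short in-frame ORFs inside genes, each ending at the real stop. Nested fragments are Ribo-TISH's usual output on bacteria, so both tallies will probably be far too high. Harvesting can alter where footprints pile up, and might just produce fragments in more genes. I don't know that it does, but I could end up recommending a protocol change that gains us no complete ORFs.

So a higher tally would mean only that more loci had an in-frame call. To say that a gene was recovered, I need more than its stop: one prediction on the same strand must cover at least 70% of it, and it must cover 70% of that prediction. I'll score all eight libraries with `bedtools intersect -u -s -f 0.7 -r`, using coding coordinates, then repeat at 0.01 and 0.9 and report all three. If freezing leads consistently at 70%, I can make the claim for this caller. If its lead exists only at 1%, I'll withhold the claim and check the extra loci in the browser for truncated calls.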